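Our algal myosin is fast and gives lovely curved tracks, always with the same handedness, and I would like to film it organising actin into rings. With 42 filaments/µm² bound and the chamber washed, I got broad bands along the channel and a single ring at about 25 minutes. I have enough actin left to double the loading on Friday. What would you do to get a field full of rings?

I would cut the surface density to about a third. Doubling it adds collisions, but it will probably reinforce those bands, and filaments must escape them to make rings. Aim for 15 filaments/µm², starting from roughly 2.4 µM actin. Check the coverage by dividing your fluorescent count by both the field area and the fraction labelled. Keep your wash, add ATP afterwards, and film for 20 minutes. Rings should settle about halfway through. The optimum is only loosely established, so also run chambers near 10 and 20 filaments/µm².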